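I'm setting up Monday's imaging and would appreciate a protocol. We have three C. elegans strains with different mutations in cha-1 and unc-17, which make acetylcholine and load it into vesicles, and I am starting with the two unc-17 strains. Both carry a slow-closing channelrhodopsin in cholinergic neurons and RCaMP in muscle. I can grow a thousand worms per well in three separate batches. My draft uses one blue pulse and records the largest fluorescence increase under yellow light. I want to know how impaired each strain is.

Replace the pulse with two minutes of continuous blue light, since yellow illumination closes your channelrhodopsin. Even badly impaired loading can yield a wild-type maximum, probably because muscle excitability rises. What distinguishes these worms is how early the signal sags.

After baseline and blue-offset subtraction, scale every trace so that its peak equals one. Average the final 30 seconds and measure each strain's shortfall from wild type. That window is provisional, so tune it on pilot controls, lock it, and check it on new batches. Inspect raw traces too, because feeble or late responses can look deceptively durable once scaled.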